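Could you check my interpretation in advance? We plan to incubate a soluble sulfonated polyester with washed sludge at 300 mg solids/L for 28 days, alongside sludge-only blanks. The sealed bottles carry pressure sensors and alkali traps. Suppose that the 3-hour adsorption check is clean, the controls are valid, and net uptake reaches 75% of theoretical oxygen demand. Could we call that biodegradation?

Most people would worry about the sludge's own breathing, but your blanks subtract that.

You are also inferring breakdown from something disappearing, which misleads if a second process can cause the same loss. That is the danger in a Zahn-Wellens test, which follows dissolved organic carbon. Polymer fragments can probably stick to sludge or glass long after a clean 3-hour check, and get counted as degraded.

For that error to arise, sticking has to move the reading. Yours is oxygen, and a fragment consumes none by settling on a surface. So yes, your result would clear the 60% pass level. Report it as planned, as 75% biodegradation by oxygen uptake in 28 days, stating the sludge loading.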